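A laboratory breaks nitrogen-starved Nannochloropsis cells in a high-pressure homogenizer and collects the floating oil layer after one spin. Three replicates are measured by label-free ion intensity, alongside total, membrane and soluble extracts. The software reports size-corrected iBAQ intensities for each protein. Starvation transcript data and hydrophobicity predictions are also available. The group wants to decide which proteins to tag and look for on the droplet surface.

Let droplets supply a fraction p of the layer's protein molecules. A coat protein forming share c of the coat has abundance of roughly pc. If shedding or leftover droplets give it share q of a control, its enrichment is pc/q. Contamination lowers p and breakage may raise q, so a dominant coat protein can score one against every control.

Therefore divide each intensity by its sample's total, average replicates, remove obvious contaminants and tag the most abundant reproducible proteins, regardless of induction or anchors. The known coat protein's ratio should neither set cutoffs nor disqualify the preparation. This explanation is untested, so confirm localizations with a lipid stain.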